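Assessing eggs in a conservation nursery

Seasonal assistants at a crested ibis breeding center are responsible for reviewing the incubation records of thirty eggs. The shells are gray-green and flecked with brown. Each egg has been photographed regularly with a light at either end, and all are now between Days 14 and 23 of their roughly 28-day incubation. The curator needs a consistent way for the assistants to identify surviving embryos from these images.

Score the line where the bright air cell meets the darker contents at the blunt end. Enter a sharp, smooth line as alive, an indistinct line or vague cavity as not alive, and an inadequate photograph as unreadable. Provide examples of known status at matching ages. The line sharpens over about Days 7–12, so blurring in younger eggs settles nothing.

This boundary loses definition when the contents decay. Vessels and blood rings, the familiar poultry signs, can be difficult to see through flecked shells, and visible vessels recede from about Day 21. Insisting on them pushes scores toward death.

When uncertain, consult the pointed end, where a well-defined, uniformly dark shadow favors survival. To distinguish death from infertility, look back for the growing shadow that fertile eggs develop around Days 4–6.

The evidence is narrow, and novices may disagree often or miss up to half of dead embryos. Test each assistant blind on known images outside the reference set. Before any egg is discarded, an experienced keeper should check for arrested growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting.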